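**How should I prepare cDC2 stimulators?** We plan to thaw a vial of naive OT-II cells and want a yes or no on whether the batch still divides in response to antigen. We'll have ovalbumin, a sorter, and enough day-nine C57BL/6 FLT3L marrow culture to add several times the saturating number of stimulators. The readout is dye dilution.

**Best answer:** The standard gate selects more than its name implies, much as the protein MPP8, used to track the silencing complex HUSH, also marks sites without it. About half the gated cells can be CD115+ CX3CR1+ precursors that gather antigen eagerly but prime weakly. That misleads anyone assigning uptake or potency per cell to cDC2s.

You're only asking whether the T cells respond, and half of a severalfold excess still supplies plenty of real cDC2s. Pulse with 100 µg/mL ovalbumin for 30 minutes, wash, and sort ordinary CD11c+ B220− MHCII-high CD24-low CD172α+ cells. Add 25,000 OT-II cells per well and read division against unpulsed controls after three to five days.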